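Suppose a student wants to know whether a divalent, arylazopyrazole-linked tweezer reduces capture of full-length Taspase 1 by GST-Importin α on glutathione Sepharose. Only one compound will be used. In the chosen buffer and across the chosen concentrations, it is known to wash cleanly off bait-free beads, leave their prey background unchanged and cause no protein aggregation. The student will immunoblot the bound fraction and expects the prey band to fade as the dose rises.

A pull-down becomes uninterpretable when the test compound binds the resin, as most tweezers of this class do with glutathione Sepharose. Such compounds are better screened by fluorescence anisotropy in solution, with hits confirmed on full-length protein without resin. The warning signs are beads that stay yellow after washing, or prey retention that depends on the compound even without bait.

This tweezer shows neither sign under the conditions to be used, and it does not aggregate protein. The ordinary experiment is therefore appropriate.

Load equal amounts of GST-Importin α onto equal portions of beads. Preincubate Taspase 1 with solvent or each dose of tweezer, keeping solvent content, illumination and timing constant. Add the mixtures to the beads, incubate, wash identically and elute. Blot the input and bound fractions, including the usual GST-only control. Quantify prey within the linear range of detection, normalise it to recovered bait, and express it relative to the solvent lane.

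Read a reproducible, dose-dependent loss of prey at constant bait as inhibition of the interaction in vitro.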